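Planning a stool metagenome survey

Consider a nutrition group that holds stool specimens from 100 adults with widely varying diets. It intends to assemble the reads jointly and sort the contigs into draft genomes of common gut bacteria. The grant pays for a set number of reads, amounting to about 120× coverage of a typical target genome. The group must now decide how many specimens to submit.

The answer depends on the binner. Submitting everything leaves 1.2× per specimen, and near zero coverage the Gaussian approximation to log abundance used by CONCOCT deteriorates. For coverage-based tools, start with 10–20 contrasting specimens at 6–12×, preserving an individual coverage profile for each. To retain all 100, tabulate reads per contig per specimen and fit a multinomial mixture, such as MetaGen, which tolerates zeros and gains from added samples. Findings differ among laboratories, and newer tools may suffer less, so confirm the choice by binning simulated reads under both designs.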